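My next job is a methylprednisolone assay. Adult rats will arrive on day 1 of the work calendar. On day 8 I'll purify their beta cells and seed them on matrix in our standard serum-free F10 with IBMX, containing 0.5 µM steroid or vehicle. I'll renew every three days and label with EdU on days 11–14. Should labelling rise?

A week's wait before a stimulus makes me look twice, since living material can settle into a less responsive state while held. Purified rat beta cells can do so by their sixth day without serum. They survive but no longer multiply in response to glucocorticoids, so a late start can falsely acquit an active drug of any effect.

That loss needs untreated time in culture, and I have none. The cells spend the week inside the rats and meet the steroid at seeding, comfortably ahead of the three-day limit. My labelling covers culture days 3–6, when DNA synthesis should be under way. I expect a clear rise over vehicle, and I'll follow the calendar unchanged.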